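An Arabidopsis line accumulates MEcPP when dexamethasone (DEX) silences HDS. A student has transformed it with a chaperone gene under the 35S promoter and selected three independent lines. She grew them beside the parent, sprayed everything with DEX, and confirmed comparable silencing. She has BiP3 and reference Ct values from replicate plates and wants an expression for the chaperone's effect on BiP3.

Each PCR cycle roughly doubles the product, so y = Ct(reference) − Ct(BiP3) measures log2 expression. The parent gives y = S, the stressed level, and an overexpressor gives S + T, where T is the transgene's effect.

Inducing the chaperone with estradiol would add another term, because estradiol itself can dampen BiP3 induction. Measuring that term would require parental plants given both inducers. Here, however, 35S drives expression and no estradiol is applied.

The usual subtraction therefore holds: T = mean y(overexpressor) − mean y(parent). Report the fold change, 2^T, and check that the independent lines agree.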